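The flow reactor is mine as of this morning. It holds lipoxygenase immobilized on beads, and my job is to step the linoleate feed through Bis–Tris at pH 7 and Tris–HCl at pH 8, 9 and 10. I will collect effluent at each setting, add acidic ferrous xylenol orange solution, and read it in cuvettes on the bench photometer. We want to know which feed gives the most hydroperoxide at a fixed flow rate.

Ordinarily I would store one calibration factor in the photometer, but that would credit the reactor with changes in the assay's own response. Strong acid does not cancel the influence of the feed's buffer and pH, and Tris effluent at pH 10 could read around twice as high as at pH 8 with identical output. I will therefore dilute standards, including a zero, in each of the four feed buffers. Each fraction's concentration will be its absorbance, less that of feed bypassing the beads, divided by that feed's own linear slope.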